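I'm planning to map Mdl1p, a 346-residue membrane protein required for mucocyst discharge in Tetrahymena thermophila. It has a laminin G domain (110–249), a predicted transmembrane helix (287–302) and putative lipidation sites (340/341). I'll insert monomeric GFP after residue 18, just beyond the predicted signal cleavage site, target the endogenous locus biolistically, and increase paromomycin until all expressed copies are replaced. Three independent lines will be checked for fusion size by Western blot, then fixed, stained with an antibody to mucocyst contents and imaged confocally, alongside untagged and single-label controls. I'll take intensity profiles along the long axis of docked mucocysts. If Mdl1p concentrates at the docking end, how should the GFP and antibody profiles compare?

The GFP should form a narrow peak at the plasma membrane end of each mucocyst, while the content antibody gives a broader profile extending roughly a micrometre into the cell.

A bulky tag could disturb Mdl1p's folding or targeting, but yours is monomeric, preserves the signal peptide and sits well away in sequence from the laminin G domain, helix and lipidation sites. A damaged fusion would also tend to remain in the ER, be degraded or spread around the vesicle, and is unlikely to create a consistently polarised tip.

The expectation therefore holds. Look for a GFP maximum shifted towards the cell surface by roughly a few hundred nanometres, partly overlapping the antibody profile at confocal resolution.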